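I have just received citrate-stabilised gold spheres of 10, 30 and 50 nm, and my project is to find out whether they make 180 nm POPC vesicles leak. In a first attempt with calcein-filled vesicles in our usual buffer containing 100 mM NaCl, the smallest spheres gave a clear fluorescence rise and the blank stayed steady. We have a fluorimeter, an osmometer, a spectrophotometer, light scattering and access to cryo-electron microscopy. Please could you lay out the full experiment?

Build the experiment around a comparison of NaCl with sucrose. Gold of this kind can cause rapid leakage in saline and almost none in low salt. Because salt alone leaves vesicles intact, a steady blank cannot tell you whether the gold acted alone.

1. Load one batch of vesicles with 50 mM calcein in 3 mM citrate, and measure the loading solution's osmolarity.
2. Make a sucrose medium and an NaCl medium at that osmolarity, with identical buffer and pH. Check both on the osmometer, since equal molarities will not match.
3. Remove free dye by size exclusion into the sucrose medium, so that no saline carries over.
4. For each gold size, record time courses with and without particles in both media, at a fixed particle-to-lipid ratio. This is the step that decides your conclusion.
5. Repeat in buffer with neither osmolyte to check whether sucrose protects the membrane. Include a particle-free blank, because the osmotic imbalance may itself release dye.
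6. Lyse with Triton. Percentage release is 100 × (F − Fblank)/(FTriton − Fblank), where F is the sample reading, Fblank is the same medium's blank at that time, and FTriton is the lysed reading. Add gold to free calcein to check for quenching.
7. Assess binding and aggregation in each medium by microscopy, light scattering and the plasmon absorption peak.

For each size, report salt-dependent leakage if release occurs only in NaCl. That result is still relevant to physiological conditions. If release occurs in both media, added salt is not required. Direct evidence for the salt effect is limited to 10 nm gold at one salt concentration, so judge your larger spheres by their own traces.

A flat trace does not exclude binding. In low salt, expect 10 nm gold to cluster on membranes or enter tubes, 30 nm gold to be partly wrapped, and 50 nm gold to bind rarely. Leave the mechanism open, since bilayer stiffening by ions and particle aggregation are both unproven explanations.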